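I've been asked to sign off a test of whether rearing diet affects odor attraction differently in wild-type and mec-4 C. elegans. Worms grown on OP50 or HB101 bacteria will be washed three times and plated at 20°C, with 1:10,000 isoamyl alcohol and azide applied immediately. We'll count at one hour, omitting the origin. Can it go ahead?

We would be judging a mutant once, at a time chosen for normal animals. Whenever a schedule is inherited like that, a response that begins late can be entered as a response that is missing. Enzyme injected into a mouse's brain fluid is an example: neurons look empty the next day yet stain the day after, possibly because transport is slow.

What would be late here? Washing makes mec-4 worms clump for around 15 minutes, during which wild type is already following the scent. I'd expect artificially low mutant scores, though that bias hasn't been measured. If diet also alters clumping, which I'd have to check, we could mistake that for an effect on smell. Omitting the origin or counting later won't give the stragglers the fresh gradient that they missed.

So I'll revise the plan. All four groups will go onto plates with neither odorant nor azide for 15 minutes, extended for everyone if a pilot shows that any group needs longer. Once they're dispersed, we'll add odorant and solvent, followed 5 minutes later by azide, which could trap wanderers if present from the start. We'll leave all plates for two and a half hours and score just the worms immobilised at the two spots.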